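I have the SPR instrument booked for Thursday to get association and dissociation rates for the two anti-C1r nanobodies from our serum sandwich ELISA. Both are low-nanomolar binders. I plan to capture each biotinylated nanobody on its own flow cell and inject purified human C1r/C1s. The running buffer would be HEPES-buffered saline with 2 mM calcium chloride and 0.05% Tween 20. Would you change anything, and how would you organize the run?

What matters here is that your analyte is purified C1r/C1s, meeting one nanobody at a time. These nanobodies need EDTA when they are used as a sandwich on serum, where the full C1 complex, including C1q, is thought to obstruct them. Each binds purified C1r/C1s tightly in calcium, so that requirement does not apply to your run. Calcium also holds C1r and C1s together, and chelating it would disrupt the very complex you want to study.

I would organize the day as follows.

1. Exchange the C1r/C1s into running buffer, spin out any aggregates and measure its concentration. Use the same batch of buffer for every dilution to minimize refractive index jumps.

2. Capture each nanobody at low density on its own streptavidin flow cell. Keep one cell without nanobody as the reference, and inject buffer until the baseline is steady.

3. Prepare a threefold series of five concentrations, such as 0.5, 1.5, 4.5, 13.5 and 40.5 nM, to bracket the expected affinity.

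4. Inject from lowest to highest in a single cycle, allowing about three minutes per injection at a brisk flow rate. This avoids having to regenerate between concentrations. Finish with a dissociation phase long enough to show a clear decline.

5. Include a matching cycle of buffer injections before the protein series, and subtract both that and the reference cell response.

6. Fit each nanobody's curves separately and inspect the residuals. Report the constants as apparent values, because the complex contains two copies of C1r and can bridge neighbouring nanobodies on the surface.

7. Repeat on a fresh surface at lower density to see how much bridging or rebinding affects the rates.

Your buffer needs no changes. Make it up with 2 mM calcium chloride and no EDTA, and go ahead on Thursday.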